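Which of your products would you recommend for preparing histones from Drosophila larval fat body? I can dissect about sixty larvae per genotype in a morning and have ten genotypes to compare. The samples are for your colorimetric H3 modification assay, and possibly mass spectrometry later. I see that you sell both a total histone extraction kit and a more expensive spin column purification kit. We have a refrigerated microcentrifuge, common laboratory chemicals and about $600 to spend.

Choose the total histone extraction kit. Crude extracts suit the colorimetric assay, and sixty larvae will probably yield only a few micrograms of histone, which you could partly lose on a column. Put the savings toward assay wells, ideally for three biological replicates per genotype.

Try one wild-type batch first:

1. Dissect stage-matched third instars in cold PBS, removing salivary glands and gonads. Snap freeze so you can extract genotypes together.
2. Homogenize in about 300 µL of pre-lysis buffer with protease inhibitors, adding 10 mM sodium butyrate for acetyl marks.
3. Spin as directed, then rehomogenize the floating fat and spin again, because it traps nuclei. Wash the pooled pellets in a clean tube.
4. Extract in only 20 to 30 µL of lysis buffer, clear, and add balance buffer proportionally.
5. Assay a dilution series to establish how many larvae you need, and normalize to total H3, since storage proteins can distort protein measurements.

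If the $600 must also cover the assay, homemade extraction is a good alternative. Use PBS with 0.5% Triton X-100, then 0.2 N HCl overnight at 4 °C, and neutralize before assaying.

For mass spectrometry, keep an aliquot at −80 °C and submit histone gel bands. The column kit becomes worthwhile only with much larger pools.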